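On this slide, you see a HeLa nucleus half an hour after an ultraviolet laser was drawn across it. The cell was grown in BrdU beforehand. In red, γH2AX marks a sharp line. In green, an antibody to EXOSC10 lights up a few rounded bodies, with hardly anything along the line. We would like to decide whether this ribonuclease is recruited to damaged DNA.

You cannot yet say no. Those bodies are nucleoli, and they hold so much of the cell's EXOSC10 that a real stripe can escape your eye. Repeat the experiment, this time incubating with 40 nM actinomycin D for one hour before firing the laser. With RNA polymerase I inhibited, the protein disperses through the nucleoplasm and stripes become prominent. Write down the concentration along with the name of the drug. Go up into the micromolar range and you silence polymerase II too, which impairs the very recruitment you came to see.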